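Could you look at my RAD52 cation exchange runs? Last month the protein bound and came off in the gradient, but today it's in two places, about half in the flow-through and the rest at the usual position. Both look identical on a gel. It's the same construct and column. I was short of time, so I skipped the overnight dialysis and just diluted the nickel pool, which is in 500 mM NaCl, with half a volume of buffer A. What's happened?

Your load was almost certainly too salty. Adding half a volume of buffer A only takes 500 mM NaCl down to about 330 mM, and that assumes A contains no salt. That is probably close to where your RAD52 starts to elute, so some bound and some washed through. The bound half eluted normally, which suggests the column is fine, and the bands match because they are very likely the same protein.

To recover it:

- Keep the flow-through and wash cold, and dilute them with two volumes of salt-free buffer A to reach about 110 mM NaCl. If your A contains salt, calculate the volume needed to match last month's dialysis buffer.
- Add the buffer gradually with gentle mixing and load promptly, since RAD52 can precipitate in low salt. If it starts to cloud, stop at 150 to 200 mM.
- Check the pH and conductivity, spin or filter, and rerun the usual gradient. If it elutes in the normal position, you can pool it with today's peak.

The quickest confirmation is in today's trace. Compare the conductivity during loading with that at the start of your elution peak, and with last month's load.

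If the diluted material still flows through, there are three other things to check:

- The pH may be too high, because the undialysed pool carries imidazole and its own buffer. Adjust it to match buffer A, or desalt the sample.
- Bound nucleic acid may be masking the protein's positive charge. An A260/A280 well above 0.7, blanked against matching imidazole, points to this. Treat with nuclease and magnesium, then reload or try heparin.
- The column may be overloaded if this prep was much larger, in which case split the load.

You can still skip dialysis next time. Dilute the nickel pool with three to four volumes of salt-free buffer just before loading, or use a desalting column, which takes about half an hour and also removes the imidazole.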